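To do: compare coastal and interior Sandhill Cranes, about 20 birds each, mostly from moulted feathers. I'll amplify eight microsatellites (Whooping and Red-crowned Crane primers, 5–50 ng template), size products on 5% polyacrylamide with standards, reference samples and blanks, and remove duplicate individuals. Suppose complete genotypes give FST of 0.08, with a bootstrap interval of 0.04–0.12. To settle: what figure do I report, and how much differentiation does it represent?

I'll start with the DNA in a dropped feather. It sits through sun, damp and microbial attack, gradually fragmenting, and then waits again in storage. None of that changes the bird's repeat lengths, but it can leave so few intact copies that one allele misses amplification. Primers from other cranes could also miss alleles with altered binding sites. Either would make some heterozygotes look homozygous, and clean blanks would not reveal it.

Could that create an FST of 0.08? I would need substantial allele loss that differed consistently between coast and interior across several loci. Random dropout mostly produces a heterozygote deficit within populations, while modest null allele frequencies usually shift FST only slightly. With 5–50 ng of template, short targets, closely related source species and complete genotypes, I think a large artefact is unlikely. Repeating some homozygous calls and inspecting each locus would expose an exception.

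I also picture one bird shedding several feathers, which could exaggerate a local allele frequency. Removing duplicate individuals deals with that, provided I inspect near matches that differ by a possible dropout.

Then there is the scale. Highly variable microsatellites cannot approach an FST of one. If within-population heterozygosity were roughly 0.7, the ceiling would be around 0.3, giving a standardised value of roughly 0.27. That matters for comparisons with other markers, but it does not invalidate the estimate.

I would report FST = 0.08, with a bootstrap interval of 0.04–0.12, alongside the estimator, sample sizes and heterozygosity. This is moderate differentiation by the usual convention, with the interval extending from low to moderate. About 8% of the variation at these markers lies between coastal and interior birds, so they differ detectably while most variation lies within each group.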